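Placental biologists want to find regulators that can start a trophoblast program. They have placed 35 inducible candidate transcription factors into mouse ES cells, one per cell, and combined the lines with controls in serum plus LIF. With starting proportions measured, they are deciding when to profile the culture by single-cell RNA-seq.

Strong factors change expression within 12–24 hours, and their cells subsequently fall behind through slower division and death. Detection requires both changed expression and enough cells. With a net growth deficit Δr, abundance relative to controls follows exp(−Δr × t). One doubling lost daily thus leaves half after one day and an eighth after three. Because the signal arrives early and the cells keep dwindling, profile at about 24 hours. Support for that figure is limited, so verify it by tracking markers, counts, and death in a few separately induced lines.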